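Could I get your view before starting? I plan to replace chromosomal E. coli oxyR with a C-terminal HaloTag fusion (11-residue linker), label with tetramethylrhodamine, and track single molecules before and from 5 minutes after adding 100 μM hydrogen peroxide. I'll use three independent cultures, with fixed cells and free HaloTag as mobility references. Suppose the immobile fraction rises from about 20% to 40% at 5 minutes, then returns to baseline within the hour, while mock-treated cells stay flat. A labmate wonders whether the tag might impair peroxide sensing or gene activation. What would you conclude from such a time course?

The relevant rates fit comfortably together. OxyR responds to submicromolar internal peroxide, so 100 μM outside should oxidise it within seconds, well before the first measurement. Reduction takes minutes once peroxide falls, and scavenging enzymes accumulate over minutes to tens of minutes. Recovery within an hour is therefore reasonable, although it could reflect consumption of the dose as well as adaptation.

The amounts also fit. Assuming roughly 100 tetramers per cell, a 20-point increase means about 20 more immobilised, comparable to the few dozen available target sites. Reduced OxyR also binds DNA, consistent with a nonzero baseline.

For the tag to overturn the reading, a sensing-defective fusion would have to produce a rapid, reversible, peroxide-dependent doubling in binding. That is unlikely, particularly with no untagged OxyR present to respond on its behalf. A subtler defect in activating transcription could alter recovery time without erasing the binding response.

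The time course would support the conclusion that peroxide transiently increases OxyR immobilisation, most plausibly through DNA binding, which reverses as internal peroxide is cleared. Tracking does not itself measure gene activation, so a claim of fully native activity would need a comparison of katG induction with the untagged parent. The plan can proceed as designed.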